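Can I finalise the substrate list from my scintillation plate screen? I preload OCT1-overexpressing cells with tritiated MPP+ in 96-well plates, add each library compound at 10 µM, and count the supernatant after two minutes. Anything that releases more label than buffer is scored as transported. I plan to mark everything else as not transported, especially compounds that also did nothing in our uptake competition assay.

Keep those compounds unclassified for now. Your scoring assumes that substrates always stimulate efflux, but a real substrate can inhibit it, leaving roughly twice as much probe inside by your two-minute readout. This can happen well below its uptake Km, and failure to inhibit uptake does not exclude it. One plausible, unproven explanation is that the compound accumulates and obstructs the inner face.

Start by looking for wells that released less label than buffer. Retest them by loading for an hour, washing twice, and counting what remains in the cells at zero, 30 seconds, and 2, 5 and 10 minutes. Divide treated counts by buffer counts. Ratios reproducibly above one indicate slowed efflux, and empty-vector wells will show whether that depends on OCT1.

Most importantly, measure direct uptake of every negative compound in OCT1 and empty-vector cells, for example by LC-MS/MS. Retention alone cannot distinguish a transported compound from a blocker that stays outside.

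Do not use twofold as a cutoff. It is based on one pair, and MPP+ may behave differently.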